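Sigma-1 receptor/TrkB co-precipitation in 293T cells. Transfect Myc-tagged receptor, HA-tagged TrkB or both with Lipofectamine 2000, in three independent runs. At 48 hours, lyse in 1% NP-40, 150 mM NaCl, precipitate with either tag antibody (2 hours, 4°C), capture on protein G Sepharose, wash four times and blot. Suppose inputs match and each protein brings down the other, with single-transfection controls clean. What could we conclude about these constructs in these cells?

If this result later proved misleading, I would look first at lysis. Single transfections exclude antibody cross-reaction and sticking to beads, but they cannot reveal anything that needs both proteins present. Two membrane proteins could share an incompletely dissolved membrane fragment, or meet only after extraction, and either would give reciprocal precipitation. To explain the whole result, though, that association must survive 1% NP-40 and four washes. This detergent is far above its micelle-forming concentration and dissolves most bulk membrane, while lysis dilutes the proteins considerably. With an ordinarily cleared lysate, chance co-packaging is the less likely explanation. Mixing separately transfected cells before lysis would test for association in the tube, and an unrelated membrane protein would test for carried-over membrane.

The other unseen step is synthesis. Transfected 293T cells can accumulate immature TrkB in the endoplasmic reticulum, where the sigma-1 receptor lives and has chaperone activity. Some of the recovered complex could well involve that pool. This would still be a real association of the constructs, and would mislead only if you described it as a signalling complex at the cell surface. Your blots may help here, because full-length mature TrkB runs at roughly 140 kDa and the less glycosylated precursor runs lower. Endoglycosidase H sensitivity would confirm which form comes down.

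You could conclude that Myc-tagged sigma-1 receptor and HA-tagged TrkB associate, reproducibly and in both precipitation directions, when co-expressed in 293T cells, most likely in a complex that existed before lysis. The design supports that claim as it stands. It does not establish direct contact, the compartment involved, an effect on TrkB signalling, or association at endogenous levels in neurons.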